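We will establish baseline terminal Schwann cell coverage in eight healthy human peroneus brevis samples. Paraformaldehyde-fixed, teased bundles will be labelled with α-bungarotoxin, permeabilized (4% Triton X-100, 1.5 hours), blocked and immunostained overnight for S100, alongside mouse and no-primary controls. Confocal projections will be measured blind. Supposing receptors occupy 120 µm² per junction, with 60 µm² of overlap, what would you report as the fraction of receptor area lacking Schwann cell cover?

Let's start with what this stain relies on in rodent muscle, where it became standard: S100 must fill the Schwann cell cytoplasm, and antibody must reach it. Human terminal Schwann cells also express cytoplasmic S100, but could we be seeing only part of each cell? Very thin processes may fall below threshold, and a good mouse control wouldn't exclude that. For coverage to be nearly complete, though, we would have to miss almost as much overlying cell as we detect. With well-labelled cell bodies and continuous processes, a modest error at the edges is more likely.

Human muscle also has more connective tissue, which could hinder access, while strong detergent could extract a soluble protein. Here we crosslink S100 before adding Triton, and teasing, permeabilization and overnight incubation all favour penetration, so neither effect is likely to erase half the cover.

We therefore subtract 60 from 120, leaving 60 µm² uncovered, and divide by the receptor area of 120 µm². We report that 50% of the receptor area lacks Schwann cell cover, defining cover as S100 overlap in confocal projections.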